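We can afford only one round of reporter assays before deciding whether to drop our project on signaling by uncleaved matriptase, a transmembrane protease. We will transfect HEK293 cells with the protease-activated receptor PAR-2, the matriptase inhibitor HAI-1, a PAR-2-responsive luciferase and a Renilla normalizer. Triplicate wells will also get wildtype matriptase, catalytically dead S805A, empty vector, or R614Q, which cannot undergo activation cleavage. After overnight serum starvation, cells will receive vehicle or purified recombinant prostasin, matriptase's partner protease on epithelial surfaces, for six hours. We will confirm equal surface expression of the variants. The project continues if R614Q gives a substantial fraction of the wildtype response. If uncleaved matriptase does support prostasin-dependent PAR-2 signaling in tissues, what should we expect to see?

Wildtype matriptase and R614Q both start as zymogens, but they will not stay equivalent once prostasin arrives. Prostasin can cleave wildtype into its far more active two-chain form, which can activate further matriptase molecules. Over six hours, our reference therefore gains an amplifying step. R614Q retains only its weak intrinsic activity, so equal surface expression will not mean comparable activity.

How, then, could prostasin increase signaling through R614Q? It would have to work by another route, such as forming a complex that supports the zymogen's activity or positions it near PAR-2. In epithelia, prostasin is GPI-anchored, concentrated and oriented in the same membrane as its partners. Purified prostasin added to the medium disperses through a vastly larger volume. A fleeting encounter is enough to cleave wildtype permanently, whereas supporting a zymogen would probably require sustained association. Our assay could thus preserve the wildtype route while losing the one we care about.

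HAI-1 will also be capturing active proteases throughout the incubation. It inhibits cleaved matriptase more effectively than the zymogen, which could narrow the gap, but it inhibits prostasin too and cannot replace missing membrane contact. Overnight PAR-2 cleavage might raise the baseline or desensitize cells, although HAI-1 should limit that and the vehicle wells should reveal elevated signaling. Direct effects of prostasin on the reporter are covered by S805A and empty vector.

Even if the tissue hypothesis is right, we should expect a clear wildtype response with a serious risk that R614Q sits near the negative controls. That outcome seems more likely than not, though we cannot predict the ratio. We should use our one round to include cotransfected, full-length, membrane-anchored prostasin with each variant and empty vector. We should then base continuation on whether R614Q gives a prostasin-dependent signal above S805A and empty vector in those wells. A weak response to soluble prostasin alone should not end the project.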